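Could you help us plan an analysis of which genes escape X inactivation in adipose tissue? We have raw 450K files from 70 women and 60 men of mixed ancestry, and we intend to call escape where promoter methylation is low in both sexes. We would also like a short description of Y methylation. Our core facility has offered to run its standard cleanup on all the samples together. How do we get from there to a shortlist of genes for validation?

Your shortlist depends on whether that cleanup reaches the X chromosome, since a variant under a promoter probe can distort an escape call. Polymorphic-probe lists differ greatly here. The Chen 2013 list has no X or Y entries, even though the accompanying cross-reactive list has both, so an array-wide removal rate cannot tell you what happened on X.

1. Ask the facility for its actual lists. Intersect each with the manifest and count unique probes on every chromosome. This matters most. No X entries means no X coverage, whereas zero to nine polymorphic Y probes may be correct.

2. Use a recent variant annotation that demonstrably includes X, preferably one considering each probe's last five bases and extension site. At minor allele frequencies above 1%, budget for roughly 150–180 X probes. Lists define polymorphism differently, and the number truly affected is uncertain. For donors from underrepresented populations, also examine fluorescence intensities for genetic artifacts.

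3. Verify the cross-reactive list independently, then apply it. It should flag around 800–1,300 probes on X and 115–175 on Y.

4. Have Y detection p-values and variability assessed only in donors who carry a Y. The others contribute background, so pooling can discard most of your Y probes. Bead counts and X detection can be assessed in everyone together.

5. For the escape calls, consider dropping probes in repetitive elements and cancer-testis gene promoters. Those promoters are usually methylated whatever their inactivation status. If a candidate lies in a retained repeat or the X-transposed region, confirm that its probes align specifically.

6. Tabulate removals by chromosome after every filter, and investigate surprising zeros or near-total losses before calling genes. Report reference versions, frequency thresholds and actual removals. If you keep a variant list without X entries, state that X remains unfiltered for polymorphisms.

The facility's autosomal filtering can stay as it is.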